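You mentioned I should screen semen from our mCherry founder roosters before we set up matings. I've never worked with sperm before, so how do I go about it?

Collect semen by abdominal massage and test its DNA for mCherry by PCR. Fluorescence is unreliable because sperm have very little cytoplasm.

Use mature roosters, separated from hens, and train them every two or three days for a couple of weeks, ideally with an experienced handler. Withhold feed for about four hours beforehand. While a colleague holds the bird, stroke firmly along his back towards the tail, then gently squeeze either side of the cloaca. Expect roughly 0.2 to 0.5 ml of milky semen. Discard anything bloody or soiled, and confirm sperm under a microscope.

Wash 10 to 20 µl in PBS, then digest the pellet at 56°C in SDS lysis buffer with proteinase K and about 40 mM fresh DTT until clear. Column purify, using less material if it turns gluey.

Run about 50 ng in qPCR for mCherry and a chicken reference gene, with wild-type and water controls. For standards, dilute hemizygous carrier DNA into wild-type DNA, remembering that undiluted carrier DNA corresponds to 50% transgenic sperm. Ordinary PCR will do for rough ranking.

Test two ejaculates per bird and mate the highest first. At 1% transmission, you need about 300 chicks for a 95% chance of at least one carrier.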